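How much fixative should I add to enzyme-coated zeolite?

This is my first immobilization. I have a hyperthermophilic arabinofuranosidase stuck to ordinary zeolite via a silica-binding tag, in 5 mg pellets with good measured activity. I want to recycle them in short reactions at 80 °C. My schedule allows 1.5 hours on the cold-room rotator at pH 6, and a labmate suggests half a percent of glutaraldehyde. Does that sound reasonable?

Start at 10% final glutaraldehyde, using 100 µL per pellet. Too little crosslinking is your bigger risk. The tag binds reversibly and zeolite lacks amines, so the enzymes must be netted together. At your labmate's dose, so brief and cold a step may leave roughly half able to leach.

Buffer rinses hide this. After washing, soak a portion in 1 M betaine, pH 6, for five minutes, three times, and assay the liquid, using unfixed particles as a positive control. The dose has only narrow support, so try lower ones if you can, keeping the lowest that stops release and preserves activity.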